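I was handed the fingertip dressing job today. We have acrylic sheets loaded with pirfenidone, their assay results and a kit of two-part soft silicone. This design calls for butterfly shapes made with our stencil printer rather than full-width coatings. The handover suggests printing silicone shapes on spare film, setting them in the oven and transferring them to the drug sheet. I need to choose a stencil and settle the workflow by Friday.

Those transferred shapes could stay on the finger, because cured gel holds acrylic poorly. I will print the liquid directly on the drug sheet and cure it there, starting with 100 °C for 10 minutes.

That makes incomplete cure my next worry. I need residual solvent below 1% before printing, and a stencil deep enough to deposit 15–20 mg/cm², since 10 leaves no margin. I cannot assume knife-coating behavior carries over, so I will weigh the deposits and peel trial pieces, watching especially for residue from thin edges.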